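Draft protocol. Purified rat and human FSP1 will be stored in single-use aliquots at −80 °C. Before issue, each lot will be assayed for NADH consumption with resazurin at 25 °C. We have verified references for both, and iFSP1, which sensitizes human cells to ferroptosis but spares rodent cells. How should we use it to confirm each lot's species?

Comments. Freeze-thaw damage is little concern with single-use aliquots. However, a distinction observed in cells is being asked to sort isolated proteins. Once purified, a supposedly resistant enzyme may merely need more inhibitor. If rat FSP1 behaves so, demanding resistance at a high dose would discard good lots.

That is only a suspicion for rat, but purified mouse FSP1 is inhibited in this assay, for unknown reasons. Its IC50 is about 13 μM against 0.33 μM for human, so 30 μM suppresses both, while about 2 μM separates them. Find the corresponding dose for rat.

1. Titrate both references over 0.01–100 μM, solubility permitting, with substrates fixed.
2. Fit blank-corrected rates relative to solvent.
3. If both are inhibited, test lots near the geometric mean of the IC50 values.
4. Set limits from independent runs, and use intact mass if the ranges overlap.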